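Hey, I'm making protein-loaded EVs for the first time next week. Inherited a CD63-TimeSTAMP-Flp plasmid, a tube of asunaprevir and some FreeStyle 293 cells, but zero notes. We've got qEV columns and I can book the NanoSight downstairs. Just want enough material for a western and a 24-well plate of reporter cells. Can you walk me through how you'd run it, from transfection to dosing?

Leave asunaprevir out of your main culture. It keeps Flp tethered, and EVs made with it tend to stay uncleaved even after washing. Without it, cleavage appears slow enough for some cargo to load anyway, though you should check this for Flp. Sequence the plasmid first and confirm your reporter uses FRT sites.

1. Transfect 60 mL at 1 million cells/mL with 60 µg DNA and 180 µg PEI. Make 10 to 20% of the DNA VSV-G plasmid, since delivery is usually poor without it.
2. Move 10 mL to a separate flask with 3 µM asunaprevir as an uncleaved reference.
3. Harvest at 48 hours, spin at 300 and 2,000 g, and filter at 0.45 µm.
4. Concentrate on a 100 kDa filter, run the qEV and reconcentrate.
5. Use fresh or freeze at −80 °C. Further incubation is unlikely to release more Flp.
6. Count on the NanoSight, then blot equal particle numbers for CD63 and released Flp.
7. Dose triplicate wells with 10⁸, 10⁹ and 10¹⁰ particles from the drug-free prep, alongside untreated and Flp-transfected controls. Read at 48 to 72 hours.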